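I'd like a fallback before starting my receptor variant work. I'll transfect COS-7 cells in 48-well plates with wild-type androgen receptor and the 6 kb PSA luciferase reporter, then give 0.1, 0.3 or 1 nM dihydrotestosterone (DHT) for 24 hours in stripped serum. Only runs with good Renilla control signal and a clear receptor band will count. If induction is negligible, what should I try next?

Most people would blame transfection, but your Renilla and receptor criteria cover that.

I notice instead that your whole series stays within a range suited to a very sensitive responder. Anything with a higher threshold will look incapable throughout. Proteasome researchers meet this when an inhibitor dose chosen on a sensitive subtype only partly blocks another, and they undercount the activity they meant to measure.

For you, tight DHT binding makes the range seem generous, while the promoter may be the less sensitive target. You could abandon a working construct having seen only the foot of its curve.

The response can be steep and strongly promoter-dependent. In COS-7, PSA can stay below twofold at 1 nM yet reach around twentyfold at 10 nM. Other labs get mixed results, so test this in your hands.

Add 2, 3, 5, 10, 30 and 100 nM, and run a tandem-element reporter alongside, which should respond well at 1 nM. If it does, and PSA responds at 10 nM, the flat range probably reflects the promoter. Fit the extended curve with its slope free.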